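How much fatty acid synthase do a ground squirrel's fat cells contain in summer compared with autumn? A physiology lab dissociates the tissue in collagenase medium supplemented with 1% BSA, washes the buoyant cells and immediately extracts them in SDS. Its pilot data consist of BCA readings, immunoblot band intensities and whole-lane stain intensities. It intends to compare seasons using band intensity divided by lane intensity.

Total protein measurements count added albumin along with cellular protein. With target T, cellular protein C and leftover albumin A, the measured ratio is T/(C + A) = (T/C) × (1 − f), where f = A/(C + A). Because adipocytes are protein-poor, even a little residue appreciably lowers the result. Washing reduces A without reliably eliminating it, and the remainder can bind antibodies near 60–65 kDa. Therefore, make A zero by excluding BSA from dissociation and every later solution. Yield without BSA is barely tested, so compare both media on one divided sample first.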